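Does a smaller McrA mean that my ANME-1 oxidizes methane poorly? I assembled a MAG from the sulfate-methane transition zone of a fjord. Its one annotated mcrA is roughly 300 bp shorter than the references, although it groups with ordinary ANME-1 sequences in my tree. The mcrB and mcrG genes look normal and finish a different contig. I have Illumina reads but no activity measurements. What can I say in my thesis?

You cannot infer impaired oxidation, and you may not be looking at the operon's gene at all. Certain ANME-1 keep a shortened mcrA in addition to the full-length one. Their similarity plausibly breaks the assembly, leaving only the beginning of the full-length gene beside mcrBG, where annotation software overlooks it.

Go looking for that beginning. Take the nucleotides from mcrG through the last base of the contig and use blastx against a complete ANME-1 McrA, or a nucleotide alignment if little remains. Then examine what surrounds your short gene. XerC/XerD-type tyrosine integrases on either side point to the additional copy. Your tree cannot make this distinction, because truncated copies can cluster with their full-length counterparts.

Should both signs appear, align the two sequences to a reference. Coverage of the same positions, with different neighbors, supports separate loci. Your thesis can then describe a likely mcrBGA operon cut by assembly and a truncated mcrA of unknown function.

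The arrangement rests on limited MAG evidence, so test it with reads crossing the junctions and, ideally, PCR from mcrG into mcrA.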